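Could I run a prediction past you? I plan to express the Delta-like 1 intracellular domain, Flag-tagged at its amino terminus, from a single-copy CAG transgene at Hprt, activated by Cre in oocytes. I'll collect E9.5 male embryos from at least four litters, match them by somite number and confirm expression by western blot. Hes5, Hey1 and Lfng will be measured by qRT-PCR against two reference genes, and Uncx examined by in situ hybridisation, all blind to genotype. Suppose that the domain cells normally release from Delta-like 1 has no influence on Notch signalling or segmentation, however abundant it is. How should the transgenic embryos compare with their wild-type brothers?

If the natural domain has no influence at any abundance, overexpression alone cannot produce a phenotype. A difference would have to come from some way in which the transgenic embryos differ beyond having more of that domain.

The Flag tag is one candidate. It adds eight mostly charged residues and replaces the amino terminus left by cleavage, which could change the fragment's half-life. Greater or lesser stability only changes abundance, however, and that is irrelevant under the stated assumption. Nor is there any activity for the tag to mask. To alter the result, Flag would have to create a new ability to interfere with Notch or segmentation. That is unlikely for a short, generally well-tolerated epitope, particularly one that leaves the carboxy-terminal PDZ-binding motif free. Masking would matter when arguing backwards from a negative result to an inactive natural domain, but it does not affect this prediction.

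The insertion site is the other candidate. Single-copy targeting at Hprt avoids random gene disruption, and even loss of Hprt is compatible with normal mouse segmentation. Males carry the transgene on their only X chromosome, so expression is not made mosaic by X inactivation. The one practical consequence is that Hprt should not be either of the reference genes, since its expression may differ between genotypes.

The transgenic embryos should therefore be indistinguishable from their somite-matched wild-type brothers, apart from the Flag-tagged band on the western blot. Hes5, Hey1 and Lfng should give expression ratios near one, with some scatter because these genes oscillate in the presomitic mesoderm. Uncx should form the usual sharp, evenly spaced stripes in the caudal half of each somite, and the somites themselves should be normal in size and shape.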